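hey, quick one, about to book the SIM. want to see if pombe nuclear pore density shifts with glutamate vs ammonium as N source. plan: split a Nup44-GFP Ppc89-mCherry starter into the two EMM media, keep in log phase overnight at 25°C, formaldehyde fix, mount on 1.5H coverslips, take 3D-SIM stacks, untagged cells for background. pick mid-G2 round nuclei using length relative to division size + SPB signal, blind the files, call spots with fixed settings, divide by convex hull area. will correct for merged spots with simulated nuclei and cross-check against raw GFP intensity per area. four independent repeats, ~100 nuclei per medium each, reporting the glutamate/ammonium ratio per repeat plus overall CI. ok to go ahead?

We are dividing a spot count by an area, so let's ask whether the nitrogen source could distort either one without changing true pore density. Cell size and cycle timing come first, since both can shift with the medium. A fixed length window could select different stages, but using length relative to division size, together with the spindle pole body signal, addresses that. Overnight logarithmic growth also gives the cells several generations to adjust.

The strongest concern is resolution. SIM resolves roughly 100 to 120 nanometres laterally and roughly 300 axially, so neighbouring pores will sometimes merge. Denser nuclei lose more counts, pulling our ratio towards one. The simulated nuclei address that bias, although their correction could be imperfect if clustering differs between media. That is where raw GFP intensity per area helps, because merged pores still contribute all their light.

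Could brightness itself mislead us? A change in Nup44 per pore might move spots across a fixed threshold, but this is a core channel component present in many copies, so a large change seems unlikely. Untagged cells cover autofluorescence, and both cultures share the same tag, growth temperature and fixation. Nothing here gives us a particular reason to expect very different detection in the two media.

Then we have the denominator. A convex hull slightly underestimates a curved surface, especially with few points, and it bridges any indentations. We are choosing round nuclei with roughly a hundred pores, though, so the error should be modest and mostly cancel in the ratio. Fixation shrinkage should largely cancel too. Dividing by area also keeps us from mistaking a smaller nucleus with fewer pores for one with lower density.

I am fairly confident that the remaining risks are small for a relative comparison of mid-G2 nuclei, and the main one already has both a correction and a cross-check. Book the SIM and go ahead as planned.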